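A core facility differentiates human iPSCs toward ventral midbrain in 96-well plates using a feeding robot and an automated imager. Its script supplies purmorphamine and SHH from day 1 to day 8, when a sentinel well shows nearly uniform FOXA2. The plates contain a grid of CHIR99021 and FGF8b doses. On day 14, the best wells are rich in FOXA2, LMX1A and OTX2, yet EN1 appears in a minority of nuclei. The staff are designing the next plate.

Such data can arise when every well shares a Hedgehog exposure long enough for three markers but too short for the fourth.

Question 1. Why might a larger dose grid disappoint?

Answer. It would leave the day 8 withdrawal untested. FOXA2 becomes widespread before midbrain identity is complete, and endogenous SHH cannot be assumed to take over. Continued purmorphamine can substantially increase EN1-positive cells without changing FOXA2, LMX1A or OTX2 percentages.

Question 2. What should the robot do next?

Answer. It should either stop purmorphamine on day 8 or maintain 2 µM until fixation, with all other factors and the fixation day identical. Support for this effect is narrow, so the facility should run at least three independent differentiations. Neighboring wells do not count as independent.

Question 3. How is the winner chosen?

Answer. Divide EN1/LMX1A double-positive nuclei by all nuclei, and choose the consistently higher schedule that preserves FOXA2 and OTX2. Exclude anterior hindbrain by confirming OTX2 co-expression and low GBX2 and KROX20. After maturation, verify EN1 and FOXA2 in TH-positive neurons.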